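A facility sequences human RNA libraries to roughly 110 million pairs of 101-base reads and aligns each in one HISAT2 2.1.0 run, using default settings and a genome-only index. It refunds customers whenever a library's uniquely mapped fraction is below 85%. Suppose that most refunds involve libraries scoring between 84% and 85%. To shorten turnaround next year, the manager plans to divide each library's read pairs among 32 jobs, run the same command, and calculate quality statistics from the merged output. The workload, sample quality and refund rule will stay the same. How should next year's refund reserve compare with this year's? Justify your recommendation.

The obvious expectation is an unchanged reserve, since the same reads meet the same command and merging preserves the counts. That requires each pair to be aligned independently. By default, however, HISAT2 remembers splice sites discovered earlier in a run and uses them for later reads. With a genome-only index, this is its only junction catalogue. Each new job will learn from about 3.4 million pairs instead of 110 million, so a systematic change is plausible, whereas random tie-breaking should be negligible at this depth.

The direction takes more thought. Fewer remembered junctions mean that some reads with short overhangs lose their spliced alignment, which suggests lower unique mapping and more refunds. Yet with paired 101-base reads, many of these can still be placed uniquely by soft clipping the overhang, while longer overhangs can be aligned without help. Splicing accuracy can therefore fall with little loss from the unique count.

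A larger catalogue also creates competing alignments. A deep run accumulates rare and spurious junctions that offer additional placements, and a read matching a processed pseudogene can gain an equally good match to its parent gene once the junction is known. Smaller jobs should discover fewer of these alternatives and label more pairs unique, even though the alignments are no better. This effect seems likely to outweigh the loss of rescued reads.

Because most refunded libraries lie within one percentage point of the cutoff, even a rise of a few tenths of a point could remove a substantial share of refunds. The dependence on job size is well grounded, while the net direction is a moderately confident inference and its size is unknown.

Next year's reserve should probably be lower. Before releasing the money, the manager should realign a sample of this year's libraries from both sides of 85% as 32 jobs, and size the reduction from how many cross the threshold.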